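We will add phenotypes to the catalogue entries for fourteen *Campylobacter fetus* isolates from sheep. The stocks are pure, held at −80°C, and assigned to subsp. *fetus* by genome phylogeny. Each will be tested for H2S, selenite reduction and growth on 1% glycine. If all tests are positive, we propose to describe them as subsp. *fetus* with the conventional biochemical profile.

I paused at the lone glycine concentration, because rigid criteria tend to disown a group's unusual members. Standard amplitude requirements, for instance, would probably reject real proton currents in very small cells. The corresponding danger is that subsp. *venerealis* can tolerate up to 1.1% glycine, so identifying *fetus* by phenotype takes several concentrations and growth above that level.

For that error to arise, however, there must be unrecognised *venerealis* among the isolates. Genome phylogeny has already placed all fourteen in *fetus*, leaving none for the plate to misname. Growth would simply document the conventional trait. The proposed description would be sound, and I recommend using the single concentration as written.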